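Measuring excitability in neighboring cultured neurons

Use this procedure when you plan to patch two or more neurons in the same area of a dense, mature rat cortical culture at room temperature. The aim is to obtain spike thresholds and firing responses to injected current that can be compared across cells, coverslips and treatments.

Wait 10 minutes after every seal before measuring threshold or evoked firing in any nearby cell. The pressurized approach and indentation mechanically start a calcium plateau that travels hundreds of micrometers and reaches roughly a third of neighbors. A minute or two later, those cells have thresholds about 2 mV lower, and the repetitive spikers among them fire faster when stimulated. Recording as soon as the patches look good captures this temporary state.

1. Approach with modest positive pressure. Lower pressure probably shrinks the plateau, but its effect on excitability and seal success is unsettled, so the full wait still applies. Use your normal internal solution, because a pipette filled with bath solution also triggers the plateau.
2. Indent the cell, release the pressure and seal with weak suction. Note the time and start a timer, so that each sweep can be related to the latest seal.
3. Exclude cells with membrane injury or premature break-in, because damage compromises their readings. A clean seal still needs the timer, as the plateau requires no rupture.
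4. Restart the timer at each additional seal. A new approach can disturb cells that have already settled.
5. Let the timer finish even if input resistance is steady, since resistance shows no clear change in affected cells. Threshold and evoked firing return to about baseline with a wait of 5-10 minutes. We use 10 because the shortest adequate wait is not established.
6. If you also need spontaneous firing, or measurements from the newly sealed cell itself, check for drift after sealing. Recovery is uncharacterized for these, and the same wait is the first remedy to try.
7. When the timer reaches 10 minutes, run the threshold and current-step protocols on the neighbors, and save the elapsed time with each file.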